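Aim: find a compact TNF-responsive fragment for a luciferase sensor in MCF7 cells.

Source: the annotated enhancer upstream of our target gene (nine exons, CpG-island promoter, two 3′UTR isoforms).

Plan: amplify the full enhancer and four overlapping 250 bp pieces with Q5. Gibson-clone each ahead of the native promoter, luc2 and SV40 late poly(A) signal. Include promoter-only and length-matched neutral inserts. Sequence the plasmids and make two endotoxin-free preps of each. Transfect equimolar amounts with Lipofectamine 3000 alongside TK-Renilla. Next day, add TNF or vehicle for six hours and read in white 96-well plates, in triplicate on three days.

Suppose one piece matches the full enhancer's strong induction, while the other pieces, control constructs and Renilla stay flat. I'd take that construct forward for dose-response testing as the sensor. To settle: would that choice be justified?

A plasmid reporter works when the regulatory element can act outside its chromosome, using factors the host cell already has. Let's ask whether we need anything more than that. An enhancer that depends on native chromatin or distant contacts could fall silent on a plasmid, but here both the full enhancer and one piece respond strongly. That also shows that these MCF7 cells have working TNF signalling.

Could the light rise for some other reason? Transfected DNA can provoke innate immune signalling, the backbone can carry cryptic regulatory sites, and the native CpG-island promoter might respond to TNF itself. However, the promoter-only and neutral constructs share all those features and stay flat. TNF can also harm MCF7 cells or alter a viral normalising promoter, inflating the ratio by lowering its denominator. With only six hours of exposure and steady Renilla, that explanation has little support.

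Next we consider the gene's structure. Its introns and two 3′UTR isoforms could affect how the endogenous message responds, through splicing or stability. Our constructs contain none of those sequences, and all use the same luc2 and SV40 poly(A) signal. Those features would matter if we were explaining regulation of the native gene, but we only need a fragment that makes luciferase report TNF.

Finally, cutting up an enhancer can separate cooperating sites or create a new site at a cloning junction. Separation might explain the silent pieces, but it would not undermine the active one. A junction artefact is unlikely when the parent enhancer responds equally well, and we are carrying forward the very same sequenced construct that worked.

I am confident that the choice is justified. The risk of a misleading induction looks low, because the response follows one insert while the shared components stay quiet. Sensitivity and usable range remain unknown, and those are what the next experiment measures. We should take the construct into dose-response testing as planned.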